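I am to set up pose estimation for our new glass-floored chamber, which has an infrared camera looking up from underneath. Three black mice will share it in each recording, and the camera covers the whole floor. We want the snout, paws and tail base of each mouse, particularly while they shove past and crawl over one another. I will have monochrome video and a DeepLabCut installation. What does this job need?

My first impulse is a multi-animal project, but that mode drops keypoints when look-alike animals crowd, and those are the moments we want. Since the same three mice stay in view, I can try drawing identities onto the footage and training a single-animal project. That recovers more correct points for small groups of black mice in DeepLabCut 2.2.3. I will have to check it with our version and this view from below.

I'll begin by hand-labeling contact scenes that never enter training. Then I'll run multi-animal tracking with six points per mouse, because only two risks failed stitching. Its score will be correct points divided by all true points, as dividing by predictions would excuse everything it skips. Misplacements and wrong identities get their own counts.

If gaps dominate, I'll correct the swaps and draw two points per mouse onto a color copy of the video, one color each. Next comes a single-animal EfficientNet_b0 project, with a body part for every mouse and landmark, such as `green_snout` and `orange_snout`.

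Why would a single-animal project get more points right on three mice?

It outputs every named point, so none go missing. That much is certain, but whether it explains the extra correct points is unsettled. The different network or my hand-corrected markers could also be responsible.

I'll label by marker color, estimating any part that another mouse covers. Both training and prediction must use marked video. I'll add about 200 frames per round until held-out accuracy flattens. Misplaced points may increase and identity errors may not fall, so I'll recount both, looking especially at whether paws land on a neighbor.

If the original tracker is good enough during contact, it stays. Otherwise I'll move to the marked model, provided it gets more held-out points right and we can tolerate its misplacements.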